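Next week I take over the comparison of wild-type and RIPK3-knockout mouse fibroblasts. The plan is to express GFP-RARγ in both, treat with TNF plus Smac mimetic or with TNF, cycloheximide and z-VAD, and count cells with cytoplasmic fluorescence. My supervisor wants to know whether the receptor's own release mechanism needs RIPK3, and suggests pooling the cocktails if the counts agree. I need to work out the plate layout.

Matching counts wouldn't justify pooling. The cycloheximide cocktail can move RARα as well as RARγ in mouse fibroblasts, and with only RARγ visible I couldn't tell that from selective release. Nor can I assume that Smac mimetic acts selectively in our lines.

So I need GFP-RARα beside GFP-RARγ in both genotypes, under vehicle and both cocktails. That makes twelve conditions per time point, with identical tagging and imaging. I'll establish resting localization first, then image at two hours and at several other times before rupture.

Wherever RARγ moves alone, I can call it selective relative to RARα. Wherever both move, I'll add an inert nuclear reporter, reading escape as a sign of leakage or transport failure and retention as a sign of shared regulation. If nothing moves, I'll check the reagents' activity and wait longer. Any role in killing gets its own depletion and rescue experiment.

I'll keep the cocktails separate and ask about RIPK3's role in selective release under whichever treatment leaves RARα nuclear while moving RARγ in wild-type cells.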